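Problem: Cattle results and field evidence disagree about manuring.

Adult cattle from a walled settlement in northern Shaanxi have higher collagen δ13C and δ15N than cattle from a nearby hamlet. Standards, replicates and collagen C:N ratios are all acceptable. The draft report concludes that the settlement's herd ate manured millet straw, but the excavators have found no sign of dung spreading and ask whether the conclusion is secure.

Possible cause: The herd may simply have grazed more wild C4 plants. These can have higher δ15N than C3 herbs on the same unfertilised ground. Crediting the entire gap to manure overlooks this contribution.

Remedy: Work out how large a gap grazing would leave, and remove it.

1. Set the offset D, the δ15N of wild C4 forage less that of C3 forage. Pair plants within unmanured sites to keep climate out of the comparison, and weight them by what cattle probably ate. A starting value for semi-arid northern China is 2.3‰. Repeat the calculation from 1‰, for a grass such as wild foxtail, to 5‰, for a forb such as amaranth.

2. Convert each herd's δ13C to a C4 fraction, f. Where nitrogen concentrations differ, use f × N4 / (f × N4 + (1 − f) × N3) instead, with N4 and N3 the concentrations in C4 and C3 forage.

3. Multiply D by the settlement's f minus the hamlet's f. For example, fractions of 0.7 and 0.1 give 2.3 × 0.6, or about 1.4‰, with no manure at all. Comparable cattle need no trophic correction.

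4. Deduct that amount from the measured gap. Include the uncertainty in D, the fractions and the herd averages. A handful of plants will fix D poorly, as regional standard deviations within a species can be 2.5–3‰.

5. Revise the report. If what is left cannot be told from zero, say that wild forage is enough and that straw feeding is still possible. If it is clearly positive, consider manuring alongside drier or dung-enriched grazing and physiological effects.

Confirm the diagnosis: The default rests on limited modern leaf data, and results elsewhere are inconsistent. Include zero and negative offsets, and obtain a separate baseline for pasture dominated by perennial C4 grasses. Regress contemporary wild herbivore δ15N on C4 fraction for an independent D, and analyse any charred millet.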